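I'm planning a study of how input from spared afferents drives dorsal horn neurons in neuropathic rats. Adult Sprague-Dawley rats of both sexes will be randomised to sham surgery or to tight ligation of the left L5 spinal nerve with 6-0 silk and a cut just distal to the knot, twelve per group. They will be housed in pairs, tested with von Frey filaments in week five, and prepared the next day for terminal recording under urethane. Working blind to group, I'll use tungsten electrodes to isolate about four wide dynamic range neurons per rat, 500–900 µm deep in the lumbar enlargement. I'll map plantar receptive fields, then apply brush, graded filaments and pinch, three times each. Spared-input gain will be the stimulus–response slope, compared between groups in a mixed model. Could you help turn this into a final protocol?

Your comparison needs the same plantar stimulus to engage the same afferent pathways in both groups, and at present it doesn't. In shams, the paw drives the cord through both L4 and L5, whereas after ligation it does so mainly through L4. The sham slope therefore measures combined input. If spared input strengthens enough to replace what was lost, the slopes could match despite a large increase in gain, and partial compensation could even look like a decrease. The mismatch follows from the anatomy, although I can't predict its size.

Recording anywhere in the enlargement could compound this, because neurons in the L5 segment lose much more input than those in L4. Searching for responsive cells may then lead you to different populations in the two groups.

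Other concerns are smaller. The exception is the five-week wait, because a lesion has to hold until the day of measurement. At a few millimetres daily, regenerating axons could reach the foot in about a month. That only makes reconnection possible. It took experiments to show, on evidence that is still limited, that L5 fibres often do grow around the ligature and return to the skin, even when the knot looks sound. Some apparently spared input may therefore come from injured afferents.

Keep your allocation, surgery and stimulus series, but have a colleague sever L5 at the injury site just before recording, including every strand of new tissue, and make the matching cut in shams. Allow the same settling time in both groups and sample only the L4 segment. Finish each experiment by stimulating the sciatic nerve while recording from the L5 dorsal root, which should give no evoked response. The slopes will then compare the same pathway, although any gain sustained by ongoing stump discharge may be reduced. Your earlier von Frey thresholds may reflect both routes.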